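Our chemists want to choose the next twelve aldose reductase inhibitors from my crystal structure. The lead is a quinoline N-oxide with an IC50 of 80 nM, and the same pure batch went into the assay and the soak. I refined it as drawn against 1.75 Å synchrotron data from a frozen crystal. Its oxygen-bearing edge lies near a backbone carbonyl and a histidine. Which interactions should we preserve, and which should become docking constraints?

Hold off on constraints along that edge until you know which atom bears the oxygen in the crystal. Quinoline N-oxides can become 2-quinolones, apparently during data collection. That moves the oxygen about 2.6 Å and makes the nitrogen an N–H donor. Even with one pure batch, your assay and structure could therefore describe different molecules. There is too little evidence to say how common this is.

Compute a simulated-annealing omit map without the ligand or site waters. Fix the ring's orientation from its substituents, rule out a flip, and look for oxygen beside both nitrogen and C2. If C2 is a candidate, refine each isomer with its own restraints under identical settings. Compare nearby difference peaks, oxygen B-factors against the ring, and bonding partners. A ring nitrogen pointing at that backbone carbonyl from about 2.9 Å would favor the lactam.

If the oxygen is on nitrogen, derive constraints as planned. If it has moved, model and deposit the quinolone, report both compounds, and do not explain the 80 nM potency through the new oxygen or N–H contacts. If you cannot tell, keep the N-oxide, flag the uncertainty, and leave that edge unconstrained.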